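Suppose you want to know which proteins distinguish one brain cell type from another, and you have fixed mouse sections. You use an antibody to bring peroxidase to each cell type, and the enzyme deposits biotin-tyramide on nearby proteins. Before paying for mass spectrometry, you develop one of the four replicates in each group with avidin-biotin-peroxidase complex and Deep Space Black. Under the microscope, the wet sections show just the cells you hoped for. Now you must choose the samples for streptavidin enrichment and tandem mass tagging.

Many of you would pick the three pale replicates, reasoning that the fourth has its biotin occupied and its proteins buried in precipitate. Take all four. Giving one up in each group stretches the 95% confidence interval for a difference by roughly 30%.

Think about what happens next. You sonicate each replicate separately in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, and cook it at 99 °C for an hour. Avidin probably comes apart, while the covalent label survives. You then clarify, equalize, reduce, alkylate, capture in 2% SDS, wash, digest on the beads and tag in randomized channels.

Now let the data decide. Does each stained sample join its own group by principal components and on a clustered heatmap? Is its raw total signal comparable? Are its log ratios to unstained replicates within their own scatter? If so, keep it. A consistent departure is your reason to model staining or exclude it.

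The evidence is limited, and small protein-specific effects remain possible. If you change the chromogen, mount permanently, lyse gently or scale far down, compare stained and unstained tissue first.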